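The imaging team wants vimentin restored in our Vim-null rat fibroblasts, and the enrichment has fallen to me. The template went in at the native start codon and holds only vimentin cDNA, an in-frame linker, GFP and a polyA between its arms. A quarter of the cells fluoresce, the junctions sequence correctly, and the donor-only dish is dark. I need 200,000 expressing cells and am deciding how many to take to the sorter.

Can I count green cells as expressing cells? I would hesitate if GFP had a separate promoter, since that arrangement can glow while the cDNA upstream stays silent, even behind a polyA. Our template has no promoter, though, and GFP is part of the same polypeptide as vimentin. The signal therefore reports the protein I want, and I can sort as usual. Dividing 200,000 by 0.25 gives 800,000 input cells before losses. I will bring about twice that, gate against the unedited line and collect the green population.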